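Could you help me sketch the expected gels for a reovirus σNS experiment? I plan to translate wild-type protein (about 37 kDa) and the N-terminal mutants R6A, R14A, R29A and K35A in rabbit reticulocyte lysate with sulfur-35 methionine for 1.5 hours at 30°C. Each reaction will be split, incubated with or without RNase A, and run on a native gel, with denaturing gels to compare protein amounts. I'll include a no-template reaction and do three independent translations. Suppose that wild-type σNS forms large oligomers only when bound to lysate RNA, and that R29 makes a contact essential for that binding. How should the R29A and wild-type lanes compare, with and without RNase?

The informative detail is that reticulocyte lysate supplies abundant RNA, so newly made σNS can assemble on it before you split the reaction. The RNase-treated wild type therefore provides your reference for RNA-free protein.

An alanine substitution could also prevent binding by misfolding the protein, and the denaturing gel would not reveal that. However, replacing a single, probably exposed arginine near the N terminus is usually structurally mild, and you have stipulated that R29 makes an essential contact. Binding is lost on that basis alone, so there is no reason to build misfolding into the sketch.

On the native gel, draw untreated wild type as a slowly migrating band, ladder or smear of large complexes near the top. After RNase A, that signal should largely collapse into a faster band of small, RNA-free σNS. This need not be a monomer, and its position cannot be read directly as a molecular mass.

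Draw R29A with that faster band in both lanes, with few or no large complexes and essentially no response to RNase. Losing one positive charge may shift its mobility slightly relative to wild type.

On the denaturing gel, all four samples should give a band at about 37 kDa, of similar intensity if translation is comparable. The no-template lane should lack it. Both R29A native lanes should thus resemble RNase-treated wild type, leaving untreated wild type as the only one with large oligomers.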